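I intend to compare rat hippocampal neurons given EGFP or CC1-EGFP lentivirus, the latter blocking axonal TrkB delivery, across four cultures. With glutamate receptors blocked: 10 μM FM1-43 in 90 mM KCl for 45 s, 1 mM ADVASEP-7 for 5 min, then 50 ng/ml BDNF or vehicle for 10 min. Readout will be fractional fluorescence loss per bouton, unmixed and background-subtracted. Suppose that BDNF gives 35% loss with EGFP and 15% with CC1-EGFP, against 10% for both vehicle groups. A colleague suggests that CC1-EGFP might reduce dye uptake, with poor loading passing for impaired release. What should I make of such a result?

A bouton first experiences 45 seconds of strong depolarisation, fusing vesicles and retrieving them with dye inside. If CC1-EGFP reduced this cycling, the bouton would start dimmer. However, each bouton is measured against its own starting signal, so half the loading with the same release probability gives the same fractional loss. Poor loading would mislead only if much of the remaining signal were unreleasable background. Shrinking the BDNF-specific loss from 25 points to 5 would require the releasable share of the signal to fall about fivefold. That is unlikely for clearly stained puncta after ADVASEP-7 washing, unmixing and background subtraction, and it should be conspicuous in the starting intensities.

During the five-minute wash, the bouton repolarises, clears calcium and returns labelled vesicles to its releasable pools. Some dye could escape before measurement, but glutamate receptor blockade suppresses recurrent network activity. Over the next ten minutes, both vehicle groups lose only 10%, including bleaching and spontaneous release, which argues against substantial or unequal depletion during the shorter wash. The boutons should therefore still hold releasable dye when BDNF arrives.

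The result would support the straightforward reading that CC1-EGFP reduces BDNF-induced vesicle release, from 25 to 5 percentage points above vehicle, or by roughly 80%. This is consistent with less TrkB reaching the terminals, and reduced uptake alone is a poor explanation. Reporting starting intensities would answer the colleague directly, while a final KCl destain would show whether the defect is specific to BDNF or extends to release generally.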